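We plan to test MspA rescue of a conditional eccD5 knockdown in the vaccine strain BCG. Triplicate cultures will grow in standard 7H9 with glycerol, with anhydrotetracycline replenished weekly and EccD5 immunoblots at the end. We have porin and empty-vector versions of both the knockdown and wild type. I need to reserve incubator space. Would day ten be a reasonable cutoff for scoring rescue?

Fading repression is the usual concern in a long run, but your weekly dosing and final blots cover that.

I would hesitate over fixing a deadline for cells that are both unusually permeable and impaired, in a medium designed for cells that are neither. Opening a route for food can also open one for substances that a weakened cell handles badly. The time taken to grow then reflects tolerance of the broth as well as rescue.

In the corresponding M. tuberculosis strain, standard 7H9 causes a prolonged lag, probably because MspA admits metals that the cells cannot detoxify. The evidence is limited to that strain, so for BCG this is a suspicion. If it holds, day ten could score a real rescue as a failure, and simply waiting longer could let suppressors take over.

Both copper and zinc need attention, since either inhibits the M. tuberculosis strain at its 7H9 level, while iron does not. Book a pilot first. Prepare the base from separate ingredients with 0.5% glycerol and 0.01% tyloxapol, leaving out all three metals, albumin and Tween. To separate portions, add back 1 mg/L copper sulfate hydrate, 1 mg/L zinc sulfate hydrate or 40 mg/L ferric ammonium citrate. Include unrepressed knockdown cultures, where sensitivity may show as the porin strain trailing the empty vector. Healthy wild type with MspA won't exclude it. Then set your cutoff from the controls' growth with neither copper nor zinc added, allowing for a slower pace than usual.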